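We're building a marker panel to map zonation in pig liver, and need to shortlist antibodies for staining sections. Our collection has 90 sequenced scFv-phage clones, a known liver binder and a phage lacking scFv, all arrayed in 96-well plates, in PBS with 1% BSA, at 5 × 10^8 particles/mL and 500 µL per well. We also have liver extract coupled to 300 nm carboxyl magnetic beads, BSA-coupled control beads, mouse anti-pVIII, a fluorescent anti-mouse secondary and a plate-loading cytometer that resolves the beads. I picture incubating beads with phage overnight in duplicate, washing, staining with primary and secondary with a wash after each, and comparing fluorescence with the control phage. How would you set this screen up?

Your control phage accounts for much of the likely background. Liver autofluorescence, secondary antibody binding to pig immunoglobulin in the extract, and sticking through the phage coat should all appear when it is incubated with liver beads. What it lacks is an scFv, so a sticky clone could beat it without recognising liver. Your BSA beads should catch the worst of those, provided every clone meets both bead types. Albumin binders are a small concern with 1% BSA competing in solution.

The less obvious risk is the number of phage per bead. A 100 µL aliquot holds 5 × 10^7 particles, and just one microgram of 300 nm magnetic beads contains roughly that many beads, depending on their density. A customary few micrograms per well would therefore leave less than one phage per bead. Because the cytometer reads beads individually, real binders could look blank even after overnight incubation. Your known binder may display or bind better than the candidates, so a barely positive result from it would be little reassurance. I am confident of the approximate arithmetic, but less sure how few beads you can recover through the washes.

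Whole-liver extract also dilutes antigens confined to a narrow zone, so the brightest clones need not be the best markers. Zonation and tolerance of fixation will only emerge on sections.

I would first run the known binder and control phage through the full protocol with 10^5, 10^6 and 10^7 beads per well, choosing the input with the best separation that still yields a few thousand single-bead events. Then screen 100 µL of each clone in duplicate on both liver and BSA beads, which uses 400 µL and fits on four plates. Keep your incubation and staining as planned, and take forward every clone whose liver-to-BSA median fluorescence ratio clearly exceeds the control phage's in both replicates, including the modest ones.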